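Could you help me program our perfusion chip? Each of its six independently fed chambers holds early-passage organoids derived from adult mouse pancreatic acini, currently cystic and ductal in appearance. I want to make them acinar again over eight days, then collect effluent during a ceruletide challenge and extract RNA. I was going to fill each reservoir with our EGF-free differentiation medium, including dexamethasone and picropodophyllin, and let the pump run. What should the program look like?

Schedule a reservoir switch on day 4 that takes away both dexamethasone and picropodophyllin. They get redifferentiation started, but afterward they restrain enzyme expression, so an unchanging feed would cost you much of the late gain.

Perfuse 10 µM dexamethasone and 0.2 µM picropodophyllin from day 0 until the switch, then run the same medium without them through day 8. Flush the lines and chambers thoroughly at the changeover. Tubing, gel and especially PDMS can retain small molecules, so fit clean tubing if you can.

Assign two chambers to this program, two to uninterrupted drugs and two to medium that never contains either. Rank them by final Amylase and Cpa1 mRNA, with ceruletide-stimulated amylase in the effluent as your functional check. Do not rank them by Krt19 or Mki67, which will look reassuringly low with uninterrupted drugs too.

This timing comes from static culture and may not be optimal under flow. Run an ordinary plate alongside to help reveal carryover, and repeat with other mice before fixing the program.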